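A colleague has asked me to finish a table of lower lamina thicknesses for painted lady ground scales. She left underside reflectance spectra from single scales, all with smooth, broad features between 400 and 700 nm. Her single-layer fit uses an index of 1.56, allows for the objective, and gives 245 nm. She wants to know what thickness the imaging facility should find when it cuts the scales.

My first impulse is to send back 245 nm, but a good fit only shows that the shape is right. Scale laminae tend to have their peaks and troughs 40–80 nm redder than their sections imply, and the fit absorbs this as 20–25 nm of extra material. I'll subtract that and give her 220–225 nm as a provisional figure, with the raw fit alongside.

She may blame the facility for the difference. However, a 5° tilt conceals only about 1 nm, and allowing for metal coating makes the section thinner still. Nobody has pinned down the cause.

My subtraction rests mostly on one setup, and reports from other groups vary, so we need our own calibration. I'll request edge-on sections of scales with known spectra across several thicknesses, with at least twelve readings from three scales per sample. I'll estimate the mean thickness offset from some specimens and see whether it predicts the rest. If it does, it goes into the table. If the differences jump around, I'll investigate before correcting anything.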